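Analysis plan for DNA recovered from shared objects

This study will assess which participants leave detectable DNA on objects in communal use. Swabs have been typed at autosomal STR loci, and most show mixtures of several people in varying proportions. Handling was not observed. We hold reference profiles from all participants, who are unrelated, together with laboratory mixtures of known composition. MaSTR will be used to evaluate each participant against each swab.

The primary outcome will be the Overall LR, with its definition verified in the installed version. For N unknown contributors, locus LRs are multiplied within each contributor position, and the N products are averaged. This evaluates contribution in any position, notwithstanding the label "sub-sub-source".

The Simple ("sub-source") LR will not determine inclusion. It does not require a consistent position across loci and gives higher values. Overestimating N by one is expected to put absent participants above 1, whereas their Overall LRs should remain below or close to 1.

Because that expectation rests on little evidence, we will first record both statistics for donors and many simulated non-contributors, using our known mixtures at the true N, N − 1 and N + 1. We will investigate if more than about 1/x of non-contributors reach x, or if their values consistently exceed 1.

Each swab will then be analysed at every plausible N, and conclusions that depend on N will be identified. Repeat runs should agree within about tenfold. Trace samples will be reamplified where extract remains.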